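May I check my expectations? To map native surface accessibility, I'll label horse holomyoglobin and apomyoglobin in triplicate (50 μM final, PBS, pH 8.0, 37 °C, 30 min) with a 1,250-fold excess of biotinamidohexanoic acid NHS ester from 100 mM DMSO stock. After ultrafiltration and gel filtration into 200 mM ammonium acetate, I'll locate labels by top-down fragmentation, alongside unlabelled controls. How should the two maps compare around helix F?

A 1,250-fold excess over 50 μM is 62.5 mM reagent, and getting that from a 100 mM stock makes the reaction 62.5% DMSO. Could myoglobin stay native in that? A few percent would be fine, but at this level and 37 °C I'd expect substantial unfolding and a disrupted haem pocket, with the less stable apoprotein faring worse. That much ester would also release enough acid to overwhelm PBS.

In water, helix F is ordered in the holoprotein and disordered in the apoprotein, so you might expect more apo labelling around Lys87, Lys96 and Lys98. Here, though, both proteins will probably be heavily labelled and look much alike, and any remaining difference couldn't be read as native accessibility. Exchanging into ammonium acetate won't help, because the labels are already covalently attached.

I'd drop to a 10- to 20-fold excess, giving 0.5–1% DMSO, and adjust the time for about one label per protein. Check that the holoprotein's Soret band survives those conditions, and then compare helix F.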